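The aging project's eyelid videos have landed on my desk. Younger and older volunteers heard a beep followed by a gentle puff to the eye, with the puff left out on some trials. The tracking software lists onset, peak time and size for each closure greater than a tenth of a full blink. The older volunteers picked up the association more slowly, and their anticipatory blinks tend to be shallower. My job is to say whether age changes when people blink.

What is actually in this list? People's lids flicker for reasons unrelated to the beep, and a tenth of a blink is an easy bar to pass. Someone who has learned little contributes a higher proportion of flickers. Because those fall anywhere in the scoring period, a plain comparison of ages could show shifted onsets and peaks even if every learned blink were punctual.

So I need to compare blinks of equal size. Using puff-free trials with quiet baselines, I will make my primary analysis `latency ~ age_group + amplitude + (1|person)`, adding session terms if people came more than once. Onset and peak each get a fit, and amplitude is each blink's raw value.

First, though, I want a scatterplot of size against latency for each age group. It will reveal any band of flickers, whether a bend calls for a spline, and whether the ages share enough sizes for adjustment to be trustworthy.

I do not know how large the bias is in people, so I will run the tracker on stretches without stimuli to count false detections. I will also show the unadjusted estimate, because age might truly alter size and timing together.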